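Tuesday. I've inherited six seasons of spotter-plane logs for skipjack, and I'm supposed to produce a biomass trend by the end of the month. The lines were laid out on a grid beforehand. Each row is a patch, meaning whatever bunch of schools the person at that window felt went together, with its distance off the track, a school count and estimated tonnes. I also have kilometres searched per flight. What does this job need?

I'm tempted to fit a detection curve, but "felt went together" bothers me. One patch could become two rows underneath the plane and a single row far out. The curve would mistake that for missed fish and inflate my tonnage, size covariate or not.

Regrouping can't change summed schools or summed tonnes, so I'll plot both by equal distance band first, resampling lines to gauge the noise. If they hold steady to some width w, my index is simply tonnes inside that strip divided by 2w times kilometres searched. If they sag, I'll tighten w or model detection after all.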